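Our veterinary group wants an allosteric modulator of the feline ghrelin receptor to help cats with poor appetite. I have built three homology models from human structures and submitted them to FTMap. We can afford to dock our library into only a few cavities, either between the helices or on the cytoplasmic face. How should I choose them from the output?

Choose by each cavity's rank within its own model. The customary requirement of 16 probe clusters comes from soluble proteins, and GPCR allosteric pockets can bind potent ligands with as few as 7, probably in part because other sites compete for the probes.

Trim each model to its seven helices and connecting loops, complete the side chains, and run both FTMap and FTSite. Keep any cavity that holds FTMap hot spot 0, 1 or 2, or matches a top-three FTSite site, in any model. Before dropping one, add up its hot spots with centers within about 5 Å, and keep it if the total ranks in the top three. That rescue rests on only a few examples. Overlay the templates' ligands and lipids to flag orthosteric and lipid sites.

Your models may reveal pockets less readily than modulator-bound structures would, so try the procedure on related receptors with known modulators and widen the rank limit if it misses them. The survivors are docking candidates whose ability to bind still needs testing.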